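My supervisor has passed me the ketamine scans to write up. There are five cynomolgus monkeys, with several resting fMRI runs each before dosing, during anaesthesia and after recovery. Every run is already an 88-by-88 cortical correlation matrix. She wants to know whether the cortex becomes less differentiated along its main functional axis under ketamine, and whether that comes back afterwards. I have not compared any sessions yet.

The quantity to measure is the distance between the highest and lowest regional values on the first diffusion gradient. It is tempting to accept 10% density and normalized angle, run it once and start writing. But a negative answer would tell me little, because that combination can miss anaesthetic contraction in coarse matrices. I would be describing each region by about nine connections, and even regions sharing none would get an affinity of 0.5. That could wash out contrast, although the mechanism has not been demonstrated.

While I am still blind to the outcome, I will record cosine, 10% density and alpha 0.5 as the headline analysis. Alongside it go normalized angle at BrainSpace sparsities 0.9, 0.5 and 0.1, and cosine at 0.5 and 0.1. That takes density all the way from 10% to 90%. Sweeping alpha instead would give false reassurance, since it barely affects the answer.

Before any statistics, I must verify that no affinity graph has fallen into pieces. Sparse cosine is the likely offender, and an eigenvalue close to one would masquerade as a huge range once multiplied out as λ/(1−λ). One such run means moving all runs to a higher density.

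Then I will average ranges by monkey and state, and compute paired standardized effects for ketamine against baseline and recovery against ketamine. Values from different settings never get compared directly. I will treat gradient two the same way, along with dispersion, which sums each region's squared distance from the centroid in three-gradient space. Either could catch something gradient one misses.

Everything goes in the write-up regardless of p-value. The case for these settings comes from only a little animal work, so I will trust a contraction most if its sign holds across pipelines and it reverses in recovery.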